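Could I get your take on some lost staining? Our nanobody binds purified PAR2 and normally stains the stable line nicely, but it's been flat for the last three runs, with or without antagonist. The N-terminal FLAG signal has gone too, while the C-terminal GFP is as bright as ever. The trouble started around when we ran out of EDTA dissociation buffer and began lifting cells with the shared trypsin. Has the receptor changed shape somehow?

It's almost certainly the trypsin, which has cut the receptor. Trypsin is PAR2's classic activating protease, and it removes the end of the N-terminus, taking your FLAG with it. The GFP is inside the cell and stays bright even after the receptor internalises. Your nanobody has either lost its epitope or lost its target from the surface, and an antagonist can't undo the cleavage.

To confirm it, split one flask, let the cells grow for two days, and compare these conditions, staining on ice for both FLAG and nanobody:

- Lift one sample with 2 to 5 mM EDTA in calcium- and magnesium-free PBS for 5 to 10 minutes at 37 °C. This homemade buffer should restore both signals.
- Lift another with the shared trypsin, which should reproduce the flat staining.

Wash out the EDTA before staining, and include calcium if your anti-FLAG is M1, which needs it to bind. Avoid TrypLE and Accutase for the harvest, since both contain proteases. Trypsin is fine for routine passaging if you allow about 48 hours for fresh receptor to reach the surface.

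If the EDTA sample is also flat, stain cells while they're still attached and look at where the GFP sits. Mostly internal GFP after that recovery would be my cue to thaw an earlier vial.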